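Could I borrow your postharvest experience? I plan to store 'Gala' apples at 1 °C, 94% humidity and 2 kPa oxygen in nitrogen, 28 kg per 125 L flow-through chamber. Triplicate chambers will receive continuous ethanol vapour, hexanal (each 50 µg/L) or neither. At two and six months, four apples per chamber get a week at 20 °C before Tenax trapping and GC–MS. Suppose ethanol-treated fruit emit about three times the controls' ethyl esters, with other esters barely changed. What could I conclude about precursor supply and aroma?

I first wonder whether the atmosphere itself supplies ethanol, since apples ferment when oxygen runs short. At 1 °C, though, Gala generally does so below roughly 1 kPa, and 2 kPa is ordinary controlled-atmosphere storage. Flow-through chambers limit oxygen depletion and carbon dioxide build-up, and the controls share any background fermentation. It would have to be much greater in the ethanol chambers alone to explain a tripling.

Ethanol could also slow ripening or injure tissue, but 50 µg/L is only about 25 ppm by volume, and a substantial ripening change should shift the butyl and hexyl esters too. Their stability argues against that.

Then I consider the trap. Tenax retains ethanol poorly and can lose some ethyl acetate at large sampling volumes, but it holds the larger esters well and does not appreciably catalyse esterification. With equal sampling volumes, and a week for surface ethanol to evaporate, I see no credible threefold artefact.

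I would conclude that ethanol supply limits ethyl ester formation in these apples, and that they absorb and esterify the added precursor without noticeably compromising other esters. The effect persists through a week of shelf life. Aroma probably shifts towards fruitier notes, particularly if the potent ethyl 2-methylbutanoate and ethyl butanoate rise, whereas an increase mainly in ethyl acetate would matter less. Whether people notice or prefer it needs a sensory panel.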